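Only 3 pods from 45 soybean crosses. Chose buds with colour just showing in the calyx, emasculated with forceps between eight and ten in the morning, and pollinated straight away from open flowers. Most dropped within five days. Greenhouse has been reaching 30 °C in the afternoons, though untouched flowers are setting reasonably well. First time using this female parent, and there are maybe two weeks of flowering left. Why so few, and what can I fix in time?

Handling injury is my best bet, since untouched flowers are setting in the same heat. In order of likelihood:

1. Emasculation is bruising or drying the pistil. Soybean is receptive before its anthers shed, so remove the corolla gently and pollinate without emasculating. Confirm hybrids by flower colour or DNA markers.
2. Too little pollen is arriving. Dab the anthers on a fingernail, and wait until later if they aren't powdery.
3. Other pods are competing. Remove neighbouring buds and pods, and recheck the node for regrowth.
4. Heat is drying exposed stigmas. Water well and shade in the afternoon.

Over the next three days, try twenty crosses with emasculation and twenty without. Pods should show within a week. If both fail, try another pollen source or the reciprocal cross. Keep crossing daily meanwhile, because the last flowers set poorly.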